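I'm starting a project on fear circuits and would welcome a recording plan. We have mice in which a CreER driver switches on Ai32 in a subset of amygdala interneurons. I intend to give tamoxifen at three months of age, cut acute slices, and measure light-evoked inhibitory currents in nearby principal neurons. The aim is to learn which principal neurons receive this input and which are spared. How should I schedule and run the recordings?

Confirm that your light fires the labelled interneurons before calling any principal neuron spared. In young Nos1-CreER;Ai32 spinal neurons, modest flashes evoke no spikes a week after tamoxifen, and photocurrents are much larger at three weeks. Adult amygdala may differ, so use three weeks as your first checkpoint.

Record labelled cells during ten 5 ms pulses at each of 0.1, 2 and 10 Hz. If responses are tiny and spikeless, retest later or try brighter light. Once they fire dependably, map at 0.1 Hz and confirm direct connections with tetrodotoxin plus 4-aminopyridine.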